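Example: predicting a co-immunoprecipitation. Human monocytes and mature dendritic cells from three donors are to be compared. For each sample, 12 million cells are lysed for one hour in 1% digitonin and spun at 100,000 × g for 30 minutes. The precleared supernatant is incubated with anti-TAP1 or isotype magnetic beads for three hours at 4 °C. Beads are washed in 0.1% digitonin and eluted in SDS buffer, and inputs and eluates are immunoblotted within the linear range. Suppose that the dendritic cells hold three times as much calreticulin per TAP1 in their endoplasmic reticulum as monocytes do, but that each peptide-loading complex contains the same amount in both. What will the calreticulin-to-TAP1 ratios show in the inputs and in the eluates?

The input contains all the solubilised calreticulin, most of which is not bound to the peptide-loading complex, whereas the eluate contains what stays attached to TAP1. The straightforward prediction is therefore a threefold difference between the cell types in the inputs and none in the eluates.

Digitonin is mild, so one might wonder whether TAP1 brings down pieces of endoplasmic reticulum with bystander calreticulin inside. If that material supplied much of the signal, the eluates would drift towards the threefold difference in the inputs. For that to happen, however, sealed membrane would have to survive an hour in 1% digitonin and then stay in the supernatant at 100,000 × g, a spin that pellets microsomes. Free calreticulin is also a soluble luminal protein, so it escapes once the membrane is opened and has no reason to follow the small belt of lipid and detergent around TAP. The washes remove it, and the isotype beads show any residual sticking. Membrane carryover should therefore be too small to alter the comparison.

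The prediction holds. With the monocyte ratio set to one separately for inputs and eluates, each donor's dendritic cells should give a calreticulin-to-TAP1 ratio of about three in the input and about one in the eluate, with little of either protein on the isotype beads. If the dendritic cells yield more TAP1, co-precipitated calreticulin will rise in proportion.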